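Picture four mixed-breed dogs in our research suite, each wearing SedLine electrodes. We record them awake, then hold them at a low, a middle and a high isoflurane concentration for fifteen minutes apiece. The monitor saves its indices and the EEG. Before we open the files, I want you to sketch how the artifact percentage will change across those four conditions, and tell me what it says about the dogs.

Most of you drew a falling line, because still dogs give clean signals. That works while the EEG remains continuous. Once it becomes heavily suppressed, this monitor sometimes calls the flat stretches artifact. Perhaps background noise takes over, though that idea is untested.

So could you read depth from the rebound? You could not, because a dog can be almost completely suppressed with few flags. With isoflurane, as with propofol, expect average artifact at peak suppression to be lower than awake. With sevoflurane, it may be several times the awake figure. We cannot explain that contrast, and it rests on very little evidence.

Here is the habit I want you to form. For each dog, put the raw trace, suppression ratio and muscle activity beside the artifact value. Busy muscles suggest movement. Bad impedance suggests an electrode. A flat line with neither suggests a suppressed cortex, so look at your vaporizer and the blood pressure. And keep those minutes, because deleting them makes the anesthetic look lighter than it was.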